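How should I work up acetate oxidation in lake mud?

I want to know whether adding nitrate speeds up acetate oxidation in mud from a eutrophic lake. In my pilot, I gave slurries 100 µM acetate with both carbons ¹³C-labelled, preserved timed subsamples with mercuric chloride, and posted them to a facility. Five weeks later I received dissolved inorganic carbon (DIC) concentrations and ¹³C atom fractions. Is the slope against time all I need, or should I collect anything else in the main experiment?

Every excess ¹³C atom in your DIC came from acetate, so a valid sample cannot hold more than the slurry's acetate had lost when you withdrew it. That limit is useful because even heavy mercury doses can leave sediment microbes active. They may keep oxidising acetate in the post, flattening your slope if early vials are affected and steepening it if late ones are.

Split every withdrawal, starting at time zero. Poison and seal 3 ml, and immediately freeze 2 ml without poison at −20 °C or colder. Measure labelled acetate in the frozen portions.

For each vial, work out E = [DIC] × (¹³C atom fraction − natural atom fraction). Its ceiling is 2 × (initial labelled acetate − remaining labelled acetate). Drop and report any vial above that ceiling by more than the combined measurement error, then fit the rest. Lower values are normal because some carbon enters biomass, which also means small failures can slip through.

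Nobody has established how often preservation fails, so treat your pilot as provisional. Test your dose by adding label to poisoned water from live slurry and comparing immediate readings with five-week readings.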